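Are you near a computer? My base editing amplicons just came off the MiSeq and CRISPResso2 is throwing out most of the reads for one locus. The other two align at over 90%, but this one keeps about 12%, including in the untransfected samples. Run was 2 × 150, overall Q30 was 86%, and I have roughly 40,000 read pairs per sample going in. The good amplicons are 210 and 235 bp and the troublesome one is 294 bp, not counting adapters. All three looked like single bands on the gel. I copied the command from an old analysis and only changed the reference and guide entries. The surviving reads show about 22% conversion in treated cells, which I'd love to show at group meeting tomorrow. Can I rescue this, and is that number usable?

Yes, you can very likely rescue it, but don't use the 22% yet. A 294 bp amplicon leaves only 6 bp of overlap with 2 × 150 reads, and CRISPResso2 normally requires 10 to merge a pair. The survivors may be enriched for deletions, short products or incorrect merges, so their editing rate could be biased.

I'd rerun with just the read that covers your protospacer. Supply it as --fastq_r1, even if it's R2, and omit --fastq_r2. Trim the reference to the roughly 150 bases that read covers, or the missing half can push reads below the alignment threshold. Check that base quality holds up across the editing window.

Since the command is inherited, confirm that --base_editor_output is on and that --conversion_nuc_from and --conversion_nuc_to match your editor, as the default is C to T. For a 20 nt guide, -wc -10 -w 10 covers the whole protospacer.

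If the target sits near the middle, try the paired reads with --min_paired_end_reads_overlap 5 and no quality trimming, then check that the merged reads are 294 bp. Such short overlaps are fragile, and inline barcodes could eliminate yours. If that fails, resequence the same library at 2 × 250 or redesign the amplicon to under 260 bp.

Start with one treated and one untransfected sample. The original log should show the losses at merging, and the single-read run should bring alignment close to your other loci. If it doesn't, compare the commonest raw reads with your reference to catch a pasting error or the wrong PCR product. Running a good locus both ways is also a quick check that single reads give the same answer.

If alignment recovers and the control is near zero, show the new number tomorrow, labelled as single-read analysis. Otherwise, present the other two loci and call this one pending.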